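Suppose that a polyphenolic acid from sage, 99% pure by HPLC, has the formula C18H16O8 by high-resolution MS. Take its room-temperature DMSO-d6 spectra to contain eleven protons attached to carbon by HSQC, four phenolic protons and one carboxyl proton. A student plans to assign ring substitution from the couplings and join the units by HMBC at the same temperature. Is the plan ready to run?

Contaminant peaks are unlikely to confuse the assignment at this purity. The plan does, however, take any ring position without a proton signal to be substituted. In salvianolic-type acids, individual C–H signals can broaden out of sight, possibly through exchange between conformations, making a ring seem more substituted than it is. A short count then calls for a few microlitres of D2O and, if necessary, warm HSQC and HMBC.

For that error to occur, some hydrogen in the formula must be unaccounted for. Here eleven plus four plus one makes sixteen, and the exchangeable protons are observed directly. No hydrogen remains to be hidden. The student should proceed as planned, reading the substitution from the couplings and connecting the units by room-temperature HMBC.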